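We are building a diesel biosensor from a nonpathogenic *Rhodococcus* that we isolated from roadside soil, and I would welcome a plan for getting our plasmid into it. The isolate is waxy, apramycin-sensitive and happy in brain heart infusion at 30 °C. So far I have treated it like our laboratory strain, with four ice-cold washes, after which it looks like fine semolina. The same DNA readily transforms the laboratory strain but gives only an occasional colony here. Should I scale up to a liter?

Try washing at room temperature before you scale up, and save the ice for the finished cells. The semolina texture means that your isolate is sticking together, which probably keeps plasmid away from much of the population. Cold can aggravate this in some actinomycetes even when a close relative tolerates it, so a liter might just give you more lumps.

My starting values come from a single strain of *Nocardia cholesterolicum*. They are not optimized, and you will need a cold comparison to learn whether the benefit carries over.

1. Dilute an overnight culture 1:100 into 200 mL of brain heart infusion supplemented with 1% glycine and 0.25% Tween 80. Shake at 200 rpm and 30 °C until the OD600 reaches roughly 1.2.
2. Divide it equally, without icing, and centrifuge at 15 °C and 2,400 × g for 10 minutes.
3. Keep one half at room temperature and the other ice-cold through three deionized water washes and a final 10% glycerol wash. Keep the spin force and time unchanged. No volume is established, but 50 mL is sensible.
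4. Examine each resuspension, and compare the halves under a microscope. Lumps that will not break up are your main warning.
5. Take each pellet up in 0.75 mL of 10% glycerol, match the densities, ice both equally and use them fresh.
6. Electroporate 40 µL with 5–6 µg of DNA in a 1 mm cuvette, set to 1.25 kV, 25 µF and 100 Ω. Pulse a DNA-free sample too, which should yield nothing.
7. Let the cells recover for two hours at 30 °C in 400 µL of brain heart infusion. Select for three to five days, using 50 µg/mL apramycin if that is your marker.
8. Verify colonies by PCR, giving negatives a second test, and calculate colonies / (micrograms × fraction plated). Do not lean on survival counts, which register each lump only once.

If fresh cultures consistently disperse and transform better with the warmer washes, adopt them for this isolate. Your laboratory strain can stay on its cold protocol.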